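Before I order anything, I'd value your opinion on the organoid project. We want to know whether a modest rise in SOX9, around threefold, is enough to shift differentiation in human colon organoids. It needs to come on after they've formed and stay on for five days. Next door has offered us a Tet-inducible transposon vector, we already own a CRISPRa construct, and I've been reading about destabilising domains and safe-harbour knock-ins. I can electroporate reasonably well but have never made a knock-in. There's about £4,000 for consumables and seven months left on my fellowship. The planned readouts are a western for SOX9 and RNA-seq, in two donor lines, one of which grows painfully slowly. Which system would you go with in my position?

I would take the Tet-inducible transposon. It gives you timing and adjustable dose using electroporation you already know. A first knock-in could consume your fellowship, CRISPRa is harder to tune and needs its own inducible control, and a destabilising domain can leak or alter SOX9 behaviour.

1. Check that the vector carries rtTA and a selection marker, and get the matching transposase. Clone untagged SOX9, ideally with an IRES fluorescent reporter, plus a reporter-only control.
2. Start expanding the slow donor now. Electroporate each line as soon as possible and select pools, aiming to have both by month three.
3. Titrate doxycycline from about 10 to 1,000 ng/mL in formed organoids, separately for each donor. Use your differentiation medium, since endogenous SOX9 falls as Wnt is withdrawn.
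4. Induce for five days, refreshing doxycycline every two days, and blot on days one and five.
5. Sequence three independent inductions per donor, comparing induced SOX9, uninduced SOX9 and doxycycline-treated reporter controls. Reserve about £2,500 for those 18 samples, get a quote for 3′ RNA-seq now, and submit by month five.

The main trap is that threefold on a western could mean ninefold in a quarter of the cells. Even a uniform reporter cannot rule this out, because the two proteins may accumulate differently. During titration, stain induced and uninduced organoids for SOX9 itself, scoring all DAPI-stained nuclei to estimate what fraction respond and how strongly. If the whole population shifts together, the western is a fair guide. If induction is patchy, sort a narrow reporter window at harvest, provided co-staining shows that the reporter tracks SOX9. Otherwise, report the fold change as an average and compare SOX9 with differentiation markers cell by cell.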